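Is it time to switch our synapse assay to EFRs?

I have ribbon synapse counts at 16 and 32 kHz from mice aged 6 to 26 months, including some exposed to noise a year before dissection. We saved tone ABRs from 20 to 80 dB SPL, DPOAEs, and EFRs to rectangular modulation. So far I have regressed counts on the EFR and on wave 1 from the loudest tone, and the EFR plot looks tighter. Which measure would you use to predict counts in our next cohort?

Most people take wave 1 at 80 dB SPL hoping to sidestep outer hair cell damage, but that level sells the ABR short when synapse loss is broad. Your EFR may be ahead only because of which ABR trace you picked.

Go back to your files and measure wave 1 at 60 dB SPL. Even with mixed thresholds, you can expect roughly half a synapse less error per inner hair cell, which brings it about even with a good EFR. Fitting growth slopes will not improve on it. Make sure the peak is readable in your deafest animals, and plan more sweeps next time if it is marginal.

Fit count = b0 + b1 × amplitude separately for 60, 70, and 80 dB. Give the EFR model a DPOAE threshold term, which wave 1 hardly needs. Then compare root-mean-square errors through repeated ten-fold cross-validation, holding out whole mice and letting only training data decide the level. That check matters, as the case for 60 comes from a single strain. If the two measures tie, keep your ABR, since running both buys very little.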